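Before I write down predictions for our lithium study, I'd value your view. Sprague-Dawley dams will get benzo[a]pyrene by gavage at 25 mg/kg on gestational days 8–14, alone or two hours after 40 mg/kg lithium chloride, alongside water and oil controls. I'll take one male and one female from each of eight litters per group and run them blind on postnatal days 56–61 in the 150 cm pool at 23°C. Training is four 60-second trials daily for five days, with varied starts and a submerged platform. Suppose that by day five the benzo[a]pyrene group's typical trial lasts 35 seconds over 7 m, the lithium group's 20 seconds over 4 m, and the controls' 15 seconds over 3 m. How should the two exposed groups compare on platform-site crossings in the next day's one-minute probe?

The obvious prediction is that the lithium group crosses the platform site more often. By day five they reach the platform in 20 seconds against 35, much closer to the controls' 15, and rats that have learned the location tend to keep returning to it once the platform is gone.

What could undo that is a difference in swimming. If benzo[a]pyrene simply made the rats slow, their long latencies would say little about memory. But 7 m in 35 seconds, 4 m in 20 and 3 m in 15 all come to 0.2 m/s. The benzo[a]pyrene animals swim just as fast and take a longer route, and every group should cover roughly 12 m in the probe, with the same opportunity to cross.

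Could the lithium rats be finding the platform without knowing where it is? Varied starts defeat a fixed sequence of turns, and a submerged platform gives them no beacon. Some might circle at the right distance from the wall, but nothing here suggests that lithium would favour that habit, and their paths are close to those of the controls.

So the straightforward reading holds. I'd write down more crossings with lithium pretreatment than with benzo[a]pyrene alone, probably a little short of controls. Crossings are small, noisy counts, so with eight litters per group I'm surer of the direction than of the size of the gap.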